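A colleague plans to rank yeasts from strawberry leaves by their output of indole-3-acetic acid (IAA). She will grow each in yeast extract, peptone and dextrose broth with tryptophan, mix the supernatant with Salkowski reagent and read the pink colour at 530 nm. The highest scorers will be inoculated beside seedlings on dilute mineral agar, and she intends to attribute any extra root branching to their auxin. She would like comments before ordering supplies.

The ranking would describe rich broth, while the claim concerns mineral agar. In Trichoderma, those can disagree. Certain strains give IAA in tryptophan-fed potato dextrose broth and none detectable in dilute liquid plant medium with the same supplement, yet branch Arabidopsis roots on its agar form. Whether her yeasts behave this way needs testing. Salkowski reagent also responds to other indoles, so absorbance alone is weak evidence. I suggest these changes.

1. Grow every yeast in both the rich broth and the seedling medium without agar. This is the most important addition. Split each culture into fresh medium with or without 10 mM L-tryptophan, starting with a 48 h incubation, and record cell density.
2. Carry uninoculated media and IAA-spiked seedling medium through the procedure. If the spike is lost, negatives cannot be interpreted.
3. Take the colour readings, then bring 30 mL of cell-free liquid to pH 3 and extract it in darkness with 15 mL of ethyl acetate. Dry the organic layer and redissolve it in 50 µL of that solvent.
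4. Separate 5 µL beside standards on silica, using hexane, ethyl acetate, isopropanol and acetic acid (40:20:5:1). Spray with van Urk and Salkowski reagents (1:3) and heat for 7 min at 90°C.
5. Compare position, colour and dependence on tryptophan. An oddly coloured spot that appears without the supplement is probably something else.
6. Expose DR5::GUS auxin reporter seedlings to 10 µL of extract in 100 µL of liquid plant medium for 24 h, with solvent and IAA controls, and stain them.

A convincing spot and an active extract from seedling medium keep IAA in contention. A positive confined to rich broth cannot explain the roots. She should report a separate ranking for each medium, and send the yeast and seedling plates for IAA measurement by mass spectrometry before accepting or rejecting auxin as the explanation.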